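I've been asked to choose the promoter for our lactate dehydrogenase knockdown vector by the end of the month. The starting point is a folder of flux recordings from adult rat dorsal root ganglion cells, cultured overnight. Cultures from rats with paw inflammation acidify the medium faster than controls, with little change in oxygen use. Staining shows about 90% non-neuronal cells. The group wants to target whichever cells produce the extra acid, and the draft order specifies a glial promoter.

The order depends on whose acid this is, and abundance won't tell me. These neurons are huge, and the remaining cells can add very little to acidification or respiration, however glycolytic glia are supposed to be. I expect a neuronal source, but the evidence is sparse, so I need a control. Purifying could lose the big neurons.

I'll plate both groups on bare plastic and, shortly afterward, wash the loosely attached neurons out of sister wells. Next day I'll assay everything together, then use NeuN and DAPI to confirm that the neurons left and plenty of other cells stayed.

Their share is the background-corrected washed-to-mixed rate ratio multiplied by the mixed-to-washed ratio of non-neuronal counts. I need it for both readouts, resting and stimulated, especially in inflamed rats, whose glia may be activated. I'll also check that those cultures don't simply contain more neurons.

If the share can't explain the increase, I'll recommend a neuronal promoter, noting that washing may remove satellite glia and that glia may behave differently alone. Otherwise, the order waits for enriched cultures.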